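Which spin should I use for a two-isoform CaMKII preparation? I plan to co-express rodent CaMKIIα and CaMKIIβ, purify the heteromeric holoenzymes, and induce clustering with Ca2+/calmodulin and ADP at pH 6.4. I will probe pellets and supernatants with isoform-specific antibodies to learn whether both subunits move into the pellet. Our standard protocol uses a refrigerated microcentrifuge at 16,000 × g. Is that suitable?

Yes, keep your standard spin. The case that needs something different is pure homomeric β. At 0.5 µM, its induced pelleting is scarcely visible at 16,000 × g and becomes clear at 100,000 × g, so a low-speed negative is misleading for that preparation.

Your subunits will be co-expressed and assembled into the same holoenzymes. With such heteromers, 16,000 × g detects the induced pelleting of β along with α. Whatever makes pure β hard to collect, it does not get in the way here.

Pre-clear the stock as usual, then incubate for 5 min at room temperature at pH 6.4 with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP. Include non-induced samples with 50 mM EGTA in place of those additions, at pH 7.4 and at pH 6.4. Spin them together at 4 °C, blot both fractions with each antibody, and express each subunit's induced pelleting relative to its own control. Report the result as the behavior of heteromers, and run the experiment in your microcentrifuge at 16,000 × g.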